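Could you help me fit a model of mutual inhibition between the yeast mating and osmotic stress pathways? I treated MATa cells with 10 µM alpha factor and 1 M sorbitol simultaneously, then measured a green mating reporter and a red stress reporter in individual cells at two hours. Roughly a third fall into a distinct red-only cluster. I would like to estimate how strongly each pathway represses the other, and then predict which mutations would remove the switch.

The natural first move is to fit a bistable model to the clusters, but your red-only cells may be dead. This combination can kill about a third of cells, which stop making reporter and can fluoresce red, imitating a switch. Repeat with 0.75 M KCl, where you should expect well under a tenth to die, and keep sorbitol alongside. Stain both with 0.01% methylene blue, exclude blue cells, and report that fraction. Treat reporter-free cells identically to expose false red signal. Fit a switch only if separate states persist among living cells.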